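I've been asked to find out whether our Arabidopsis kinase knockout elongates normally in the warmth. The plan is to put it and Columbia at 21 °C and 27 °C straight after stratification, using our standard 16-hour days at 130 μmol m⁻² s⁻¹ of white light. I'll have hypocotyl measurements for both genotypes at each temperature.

First I need a wild type that responds, and this plan is unlikely to give me one. Columbia warmed from germination in bright long days elongates only marginally. The knockout could look just like it even if the kinase were essential for the response.

I'll start with Columbia alone, at both temperatures, under 130 and 10 μmol m⁻² s⁻¹, keeping our lamps and day length. Dimming works in continuous light, but its benefit isn't established for day/night cycles, so I have to see it here. Ten is just a working value.

If we need bright light, 8-hour days support a strong response from germination. Four cool days before four warm ones also works in continuous light at 100, though I can't assume that for long days.

I'll record lengths alongside percent increases, since a taller baseline could lower the knockout's percentage. Its phenotype will apply only to the setup I test.

I'll keep 130 if the pilot responds strongly, use 10 if only that works, and otherwise retest in 8-hour days.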